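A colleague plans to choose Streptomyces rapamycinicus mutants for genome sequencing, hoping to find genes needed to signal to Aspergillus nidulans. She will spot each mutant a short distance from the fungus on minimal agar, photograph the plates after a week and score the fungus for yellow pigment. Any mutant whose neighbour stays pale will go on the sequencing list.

Change the plates first, or working mutants could end up on that list. This bacterium induces the pigment without contact, but the colour, obvious in thin mycelium on nutrient-free agar, seems much harder to see in dense growth on minimal agar. Pour nutrient-free agar, cut two opposing wells, and fill one with Aspergillus minimal agar for the fungus and one with M79 agar for the bacterium. Incubate for seven days at 30°C, including fungus-only and parent-strain plates. Sequence mutants that leave the fungus as pale as its control while the parent turns it yellow.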